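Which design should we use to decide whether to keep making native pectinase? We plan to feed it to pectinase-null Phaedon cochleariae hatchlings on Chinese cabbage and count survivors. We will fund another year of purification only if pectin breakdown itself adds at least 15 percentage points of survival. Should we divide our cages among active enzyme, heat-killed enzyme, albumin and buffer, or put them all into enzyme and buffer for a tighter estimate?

Best answer: Take the four groups. In these larvae, boiled pectinase and bovine serum albumin (BSA) both lift survival above buffer, though less than active enzyme does. Two groups would give you a tight estimate of the whole supplement's benefit, which overstates what catalysis adds. That figure could clear your funding threshold when pectin breakdown does not.

1. Pilot buffer against BSA in several cages, at the protein mass you intend for the enzyme. Record survival and leaf eaten per live larva. If BSA improves survival at your dose, plan for smaller gaps between groups.

2. Size the main run around active versus boiled enzyme. Without a pilot, assume the protein controls fall midway between buffer and active enzyme, and try values on either side. Half the gap takes roughly four times the larvae. Your threshold also calls for precision: for survival proportions p1 and p2 and a 95% margin of error h, you need about 3.84 × [p1(1 − p1) + p2(1 − p2)]/h² larvae per group, and more if cage mates tend to share a fate.

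3. Boil part of the enzyme batch and confirm that it no longer degrades pectin.

4. Run all four groups together in randomly assigned cages. Match the protein masses, use the same wetting agent throughout, and supply freshly treated leaves daily.

5. Subtract survival on boiled enzyme from survival on active enzyme to estimate the catalytic benefit. Subtract survival on buffer from survival on BSA to estimate the general protein benefit. Calculate intervals that account for cages.

Expect a real catalytic benefit, since active enzyme beats both protein controls in this system. To decide whether it is worth another year of purification, apply your 15-point rule to the active-minus-boiled difference.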